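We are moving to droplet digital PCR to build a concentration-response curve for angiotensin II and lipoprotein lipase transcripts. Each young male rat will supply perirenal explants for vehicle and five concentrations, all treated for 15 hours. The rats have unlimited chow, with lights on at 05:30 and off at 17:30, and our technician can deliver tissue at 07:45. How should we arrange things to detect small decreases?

Ask your technician to start euthanasia at 11:30, six hours into the light period, leaving chow available until then. Precise counting cannot recover a response the tissue never made. Fat from fed rats responds poorly at lights-on, probably because phospholipase C β4, which carries the signal, peaks hours later. Your present slot is close to that time and unvalidated, so the whole curve could be flat.

The best hour is not firmly established. First compare treated-to-vehicle ratios of normalized copy number at 1 µM in tissue taken at 05:30 and 11:30.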